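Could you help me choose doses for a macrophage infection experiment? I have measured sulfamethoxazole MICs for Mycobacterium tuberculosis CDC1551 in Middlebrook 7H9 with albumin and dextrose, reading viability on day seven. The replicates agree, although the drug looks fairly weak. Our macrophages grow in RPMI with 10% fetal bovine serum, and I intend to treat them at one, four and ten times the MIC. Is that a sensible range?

Remeasure the MIC with vitamin B12 first, because all three doses could be far too high. CDC1551 has a defective MetH methionine synthase and relies on the backup, MetE. B12 is absent from your broth but apparently available inside macrophages, and it represses MetE. With neither enzyme working, folate is thought to become trapped as methylfolate, and the MIC can fall tenfold or much more.

Run CDC1551 beside MetH-intact H37Rv in plain broth, with 1 µM cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. Protect the plates from light and cover 0.03–64 µg/mL in twofold steps. Every condition needs a growing drug-free control, since B12 alone can starve CDC1551 of methionine.

Titrate B12 until the MIC settles, then divide the plain MIC by the B12 MIC. Expect a large ratio only for CDC1551. A shift that survives methionine argues against simple starvation.

Choose macrophage doses spanning both MICs, keep the serum, and count colonies from treated and untreated cells at 0 and 72 hours. Require activity against H37Rv before generalizing.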